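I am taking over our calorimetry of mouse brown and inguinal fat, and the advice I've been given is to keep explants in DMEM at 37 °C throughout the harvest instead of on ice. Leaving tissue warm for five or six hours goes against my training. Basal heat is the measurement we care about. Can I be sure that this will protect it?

I can rely on it to preserve most of the baseline in both depots for up to six hours, though that is no promise of a perfect match to fresh tissue. My training points the wrong way here, since six hours on ice lowers basal heat in these tissues. Even BIOPS buffer leaves chilled brown fat down by about half, behind a healthy-looking isoproterenol response. Warm holding works whatever the reason for that loss. I'll immerse the pieces immediately in 37 °C DMEM and set a six-hour deadline for loading.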